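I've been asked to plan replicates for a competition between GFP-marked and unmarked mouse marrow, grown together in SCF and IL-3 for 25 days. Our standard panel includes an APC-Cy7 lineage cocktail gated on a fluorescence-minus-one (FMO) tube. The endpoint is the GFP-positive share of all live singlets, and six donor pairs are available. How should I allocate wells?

That FMO omits a whole reagent, which lets generic effects masquerade as specific ones. In prime editing, a non-targeting control similarly misses the protein loss caused by merely bringing the nicking enzyme to a gene. Here, accumulated mast cells will bind antibodies nonspecifically, and the FMO may well label their dim staining lineage-positive.

To distort my answer, though, that label must affect which cells I count. It doesn't. A live cell enters my denominator on either side of the lineage boundary, and GFP alone decides the numerator.

I'll keep the standard staining, without adding isotypes or heparin. Each donor pair gets three wells, which I'll average, giving six biological replicates. I'll set the GFP threshold on unmarked cells of the same age and compare each pair's final share with its starting share.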